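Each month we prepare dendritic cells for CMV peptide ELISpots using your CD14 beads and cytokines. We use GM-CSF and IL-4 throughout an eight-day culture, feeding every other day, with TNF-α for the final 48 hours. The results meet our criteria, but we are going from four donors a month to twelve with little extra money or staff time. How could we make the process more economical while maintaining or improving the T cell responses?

Your best saving is to shorten the culture to two or three days. These fast DCs generally present peptides well to CMV memory T cells, and they need no feeding, which should cut GM-CSF and IL-4 use by half or more.

Plate CD14⁺ cells at 1 × 10⁶/mL with your current GM-CSF and IL-4 concentrations. After 24 to 48 hours, add TNF-α (10 to 20 ng/mL), IL-1β (10 ng/mL) and PGE₂ (1 µg/mL) for another 24 hours. The two extra reagents cost relatively little and give fuller maturation than TNF-α alone. Pulse with peptide as usual, then wash well, because PGE₂ can suppress T cells. The DCs will be smaller than you are used to, so judge them by CD83, CD86 and ELISpot performance.

Other savings depend on what your work requires:

- If you only need to measure CMV responses, you may not need DCs at all. Testing 2 to 2.5 × 10⁵ PBMCs per well with pp65 and IE-1 pools, at about 1 µg/mL per peptide, is standard and needs no beads or cytokines.
- If you must keep conventional TNF-α-matured DCs, try five days of differentiation with one feed on day 3, then wash two or three times and mature for 48 hours with only GM-CSF and TNF-α. IL-4 opposes maturation by TNF-α alone, so removing it saves cytokine and can improve T cell stimulation. The gain for CMV recall responses is uncertain, so compare spots with and without IL-4 to see whether the washes are worth the time.
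- If donors return, make one large batch and freeze single-use aliquots of DCs and responder cells.
- If you usually have DCs left over, isolate from fewer PBMCs and scale the beads according to the data sheet. About 5,000 to 10,000 DCs per 10⁵ responders is usually enough, and the CD14-negative fraction can supply those responders.

Before switching, run your preferred option beside the current method on three or four donors, including a weak responder and a CMV-negative donor. Apply your existing criteria to both peptide-specific spots and no-peptide background, since more strongly matured DCs can raise either. If background climbs, reduce the DCs per well first. Twelve donors should then fit into two batches of six a month.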